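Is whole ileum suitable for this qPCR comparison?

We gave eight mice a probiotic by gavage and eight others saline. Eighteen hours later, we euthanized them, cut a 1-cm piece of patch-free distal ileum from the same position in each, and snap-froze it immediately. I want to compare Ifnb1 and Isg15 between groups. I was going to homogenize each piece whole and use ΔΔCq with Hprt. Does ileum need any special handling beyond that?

Your plan is suitable, and one homogenate per mouse is all you need.

Ileum needs an extra collection step when it has been kept in culture for many hours. Villi then separate from the explant and end up in the medium, sometimes with all the measurable induction, so people who extract only the remaining wall can miss it. Your 18 hours passed inside the animal, and the tissue was frozen at dissection. The villi are in the tube with the rest of the piece, so there is no detached fraction to recover.

You can proceed as follows.

1. Keep the samples on dry ice until they enter a guanidinium-based lysis reagent, then homogenize them immediately and completely. This matters most for your samples, because intestinal RNA degrades quickly on thawing.
2. Extract probiotic and saline samples in mixed batches, and check RNA quantity and integrity.
3. Treat with DNase. Ifnb1 has no introns, so primer placement cannot distinguish its cDNA from genomic DNA.
4. Make cDNA from the same RNA input for every animal. Run technical replicates alongside no-RT and water controls, and verify primer efficiency and Hprt stability.
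5. Take the target Cq minus the Hprt Cq as each mouse's ΔCq. The fold change is 2^−(mean probiotic ΔCq − mean saline ΔCq).
6. Compare the ΔCq values with an unpaired test such as Welch's t-test, and report a confidence interval.

Baseline Ifnb1 may be near the detection limit. If the saline samples fail to amplify, say so and avoid quoting a precise ratio.

You can read the outcome in the usual way, as the average expression across that region of ileum at 18 hours. If the groups do not differ, you have detected no change at that site and time.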